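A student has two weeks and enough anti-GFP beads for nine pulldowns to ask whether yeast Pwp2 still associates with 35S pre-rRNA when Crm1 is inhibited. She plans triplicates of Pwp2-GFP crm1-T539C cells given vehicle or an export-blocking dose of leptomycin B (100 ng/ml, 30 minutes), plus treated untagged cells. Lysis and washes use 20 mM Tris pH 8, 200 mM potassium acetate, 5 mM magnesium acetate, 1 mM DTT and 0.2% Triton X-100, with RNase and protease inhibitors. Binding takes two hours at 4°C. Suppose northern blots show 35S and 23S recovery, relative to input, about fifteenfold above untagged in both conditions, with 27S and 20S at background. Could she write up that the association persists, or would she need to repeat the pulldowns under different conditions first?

The first concern is that leptomycin B is absent from the buffer, so the complexes spend over two hours without it. With a reversible inhibitor, that might allow recovery. But leptomycin B binds covalently to the cysteine supplied by T539C, and a cold, diluted detergent lysate has no intact nuclei in which export could resume. Adding drug to the buffer would gain her nothing.

Next, could Pwp2 come off the RNA in treated cells and rebind after lysis? It joins pre-rRNA as part of UtpB during an ordered, largely cotranscriptional assembly, which is unlikely to be rebuilt to vehicle levels in dilute extract at 4°C. Indiscriminate RNA binding should also bring down the abundant 27S and 20S, and those are at background. Recovery of just 35S and 23S is what an early processome component should give.

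On the beads, RNA could stick independently of Pwp2, but the treated untagged cells measure that, and her signal is fifteenfold higher. The lack of an untagged vehicle sample matters little, since the claim concerns treated cells. Degradation during binding would remove full-length 35S, and could hardly create its enrichment. At the blot, drug-induced precursor accumulation could inflate the raw signal, but she has normalized to input.

Finally, an unchanged result would also follow if the drug had done nothing. However, she is using the sensitized strain at an export-blocking dose, and continued binding by an early nucleolar factor is no reason to suspect that treatment failed.

I am confident she can write this up without repeating the pulldowns. The supported statement is that Pwp2 remains associated with 35S pre-rRNA, and with 23S, after 30 minutes of Crm1 inhibition.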